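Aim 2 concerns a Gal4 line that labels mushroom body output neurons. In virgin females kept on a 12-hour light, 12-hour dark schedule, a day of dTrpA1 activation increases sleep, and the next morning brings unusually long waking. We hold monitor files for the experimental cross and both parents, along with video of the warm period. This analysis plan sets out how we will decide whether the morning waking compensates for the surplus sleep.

The deciding comparison will be the same activation with tsh-Gal80 added to suppress Gal4 in the ventral nerve cord. Correlating surplus sleep with later waking would not suffice, because one driver can produce them through different cells.

**Design.** Experimental flies and both parents, each with and without Gal80, will share one run: a 22°C baseline, 24 hours at 29°C and a complete recovery day. We will retain virgin females and our light schedule. Matched GFP images must confirm an unlabelled cord and labelled output neurons.

**Endpoints.** Each phase gets its own estimate, namely the experimental change from baseline minus the control change. We will test the genotype-by-Gal80 interaction for each, rather than compare significance labels.

**Decisions.** If Gal80 leaves induction comparable but abolishes the waking, we will reject compensation and implicate tsh-expressing cells, probably in the cord. If it spares both, compensation remains a candidate. If it removes both, we cannot credit the output neurons alone. Support for this concern is limited to one driver in darkness, so all three outcomes are open.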